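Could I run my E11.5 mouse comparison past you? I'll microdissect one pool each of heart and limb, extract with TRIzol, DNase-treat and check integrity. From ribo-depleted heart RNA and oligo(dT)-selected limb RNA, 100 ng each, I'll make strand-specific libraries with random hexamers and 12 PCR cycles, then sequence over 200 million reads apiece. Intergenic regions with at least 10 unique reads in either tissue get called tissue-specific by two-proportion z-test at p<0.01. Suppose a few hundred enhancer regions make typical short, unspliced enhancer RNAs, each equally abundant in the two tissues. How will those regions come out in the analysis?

Your read counts measure a transcript's share of the molecules that survive library preparation, and your two preparations keep different molecules. Ribo-depletion retains RNA whether or not it has a poly(A) tail, while oligo(dT) selection requires one. Typical short, unspliced enhancer RNAs are mostly not polyadenylated, so they will stay in the heart sample and be largely discarded from the limb sample. Random hexamers cannot recover what has already been removed.

Ribo-depleted libraries do spend many reads on introns and other non-polyadenylated RNA, which dilutes the heart signal, perhaps roughly twofold. However, losing untailed RNA during selection could easily cost tenfold or more. With similar library totals, even 10 heart reads against none in limb gives a z of about 3.2, and 30 against 3 gives about 4.7. Both pass your threshold with no biological difference at all.

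Sampling and PCR noise could also produce calls from single libraries. Sampling alone should give roughly 1% false positives, or a few regions, and amplification or pool variation would add some more. Those errors would fall in both directions, though, and are small beside a systematic loss from one tissue. Replicating the same design would simply reproduce the bias.

Most of these enhancer regions that reach ten reads will therefore be falsely called heart-specific, with few or no limb reads. The weakest will go uncalled, and a minority with polyadenylated transcripts may look shared or even lean towards limb. Prepare both tissues by ribo-depletion, ideally from several independent pools, before comparing them. If the libraries already exist, replication-dependent histone mRNAs, which lack tails and are abundant in both tissues, should show the same spurious heart enrichment, and random-primed RT-qPCR on unselected RNA can check individual enhancers.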